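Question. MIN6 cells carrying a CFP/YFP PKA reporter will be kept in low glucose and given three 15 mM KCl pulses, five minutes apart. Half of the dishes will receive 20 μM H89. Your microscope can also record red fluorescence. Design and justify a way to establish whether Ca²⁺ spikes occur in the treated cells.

Model answer. The task demands a yes-or-no judgement about an event that the intervention may weaken. A binding sensor changes little when its target stays far below its dissociation constant, so one that serves well in controls may overlook the event after treatment.

The convenient partner for the PKA reporter is RCaMP, but H89 can leave its trace flat while spikes persist. The probable reason is that weakened spikes barely occupy an indicator with a Kd near 1 μM. Used alone, it would invite the false conclusion that H89 abolishes spiking.

Spikes should therefore be scored with a high-affinity indicator such as YC-Nano50 (Kd about 50 nM). Because this shares the reporter's fluorophores, express it with RCaMP in sister dishes lacking the reporter, and pair the reporter with RCaMP in the rest. Pulse both sets identically, with and without H89, keeping the drug present from before the first pulse through every wash. Normalize RCaMP intensity and the background-subtracted yellow/cyan ratio to baseline, and verify that both track each untreated pulse. Accept as spikes any reversible YC-Nano50 rises that coincide with KCl and exceed the response to buffer alone.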